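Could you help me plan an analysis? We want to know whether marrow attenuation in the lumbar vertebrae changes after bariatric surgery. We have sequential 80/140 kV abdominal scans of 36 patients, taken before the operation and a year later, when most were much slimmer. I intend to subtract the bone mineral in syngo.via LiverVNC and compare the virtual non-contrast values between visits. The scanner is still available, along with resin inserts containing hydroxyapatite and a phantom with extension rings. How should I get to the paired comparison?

Settle the calcium subtraction first, because its error depends on body size and mineral density, and both may have changed between visits.

LiverVNC's iodine beam-hardening correction assumes that the ratio you enter describes iodine in a head, and adjusts it for the patient's size. Calcium's ratio moves less than iodine's, so the adjustment overshoots. In sequential abdominal scans, expect mineral to read about a fifth low, with the remainder brightening the marrow. A patient who slims down or loses bone could therefore show a marrow change that never happened.

1. Scan several hydroxyapatite concentrations and a calcium-free insert with your patient protocol, at diameters spanning both visits.
2. At each diameter, fit 80 kV HU against 140 kV HU. The slope is your dual-energy ratio. Look at the trend before predicting any bias, since the ratio can rise with size in sequential scans yet fall in split-filter scans, where the correction can saturate abdominal results in either direction.
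3. Turn off the iodine beam-hardening correction and enter the slope for the matching size. This step is essential, because a body-sized slope with the correction still on counts size twice.
4. Use fat and resin as basis materials for the inserts, and materials representing fatty and cellular marrow for the patients.
5. Calibrate enhancement HU against concentration at each size with the correction off.
6. Compare each insert's virtual non-contrast value with the calcium-free one, which need not read zero. Residuals that climb with concentration mean the ratio is too high, and falling ones mean it is too low.

Now process each scan according to the patient's size at that visit, and calculate the paired differences. The evidence for this approach comes from phantoms on one scanner and software version, so be cautious about any marrow change no larger than your own remaining phantom error.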